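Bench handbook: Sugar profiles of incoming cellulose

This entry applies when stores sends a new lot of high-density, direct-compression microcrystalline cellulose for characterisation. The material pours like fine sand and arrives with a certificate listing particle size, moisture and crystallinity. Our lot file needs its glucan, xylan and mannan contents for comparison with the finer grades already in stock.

1. Ball-mill, then dry. Milling breaks agglomerates, which can resist hydrolysis even when certified crystallinity matches our finer stock.
2. Accurately weigh three portions of about 5 mg. Mix each with 50 µL of 72% (w/w) sulfuric acid so that no powder stays dry.
3. **Allow four hours at room temperature**, mixing occasionally. The usual hour can leave cellulose intact, understating glucan and exaggerating hemicellulose's share. Noticeable xylose or mannose loss is not expected, but do not assume this at 30 °C.
4. Cautiously add 1.45 mL of water and autoclave at 121 °C for one hour. Include sugar standards to correct for destruction during heating.
5. Centrifuge and inspect before analysing the liquid, since a pellet suggests incomplete hydrolysis.
6. Convert corrected sugar masses to polymers, multiplying hexoses by 0.90 and pentoses by 0.88. Divide by dry sample mass, because normalising disguises losses. Record any deficit, as several percent can persist.
7. For new products, add one-hour tubes and an easily hydrolysed control, because this timing has had little validation. Glucose gains justify the wait, provided xylose and mannose hold steady.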